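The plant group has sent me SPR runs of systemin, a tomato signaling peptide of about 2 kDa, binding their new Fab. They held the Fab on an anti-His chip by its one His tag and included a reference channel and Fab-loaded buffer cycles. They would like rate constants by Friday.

Binding might dislodge Fab, which peptide-free cycles cannot correct. I'll look for sagging or negative tails that worsen with concentration after referencing, and exclude reference binding. If either appears, global fitting is out. I'll fit association before the sag to R = Req × (1 − exp(−kobs × t)), taking ka from the slope of kobs against molar concentration. Dissociation gets R = A × exp(−kd × t) + offset, with negative offsets allowed because lost Fab lowers the baseline. This remedy is unvalidated, so I'll check that shifting the windows preserves both rates.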